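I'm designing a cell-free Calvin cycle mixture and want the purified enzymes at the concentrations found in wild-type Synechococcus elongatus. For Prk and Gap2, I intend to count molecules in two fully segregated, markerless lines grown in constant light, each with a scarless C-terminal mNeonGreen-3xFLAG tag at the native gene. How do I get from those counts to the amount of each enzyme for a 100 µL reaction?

Copying those counts would leave your mixture short, because in such lines tagged Prk and Gap2 sit at roughly half their wild-type levels. Use moles of subunit = (count ÷ r) × (reaction volume ÷ cell volume) ÷ Avogadro's number, where r is tagged abundance over wild-type abundance. For the final recipe, measure each r in matched, replicate cultures by mass spectrometry of peptides shared by both forms. Until then, 0.5 is a working guess, and the truth could be one or far below a half. Build your pilot around doubled counts, with reactions at the raw level and well above double.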